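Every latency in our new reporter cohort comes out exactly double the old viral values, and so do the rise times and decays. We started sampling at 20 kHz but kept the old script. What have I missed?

Your script is almost certainly still assuming 10 kHz. At 20 kHz each sample lasts 0.05 ms, so treating it as 0.1 ms doubles every latency, rise time and decay. Biology would not scale all three by exactly two.

To confirm this, open one new file in the acquisition software and measure the latency with the cursors, or check what your script reports for an event of known length. If a 5 ms light pulse comes out as 10 ms, you have your answer. Check the header of an old file too, to verify that it was recorded at 10 kHz.

Fix it by reading the sampling interval from each file's header. Then search for anything else written in samples, including stimulus onset, baseline and peak windows, smoothing widths and fitting ranges. Define these in milliseconds and convert them for each file. Digital filters need attention too, since coefficients designed for 10 kHz give twice the intended cutoff at 20 kHz.

Rerun the analysis from the raw data instead of halving the results, because windows fixed in samples covered only half the intended time and may have clipped peaks or tails. Charge will also have been affected, as will slopes and event frequencies. The recordings themselves are fine, so you do not need to repeat any experiments.

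If the script already reads the rate correctly, look for an import or export step that rebuilds the time column with the old interval. As a fallback, you can downsample copies of the new files by two with an anti-aliasing filter and run those through the old script.

Before processing the whole cohort, run one old and one new file through the corrected version. The old results should be unchanged, and the new ones should match your cursor measurements. Having the script print the sampling rate beside each result will make any future mismatch obvious.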